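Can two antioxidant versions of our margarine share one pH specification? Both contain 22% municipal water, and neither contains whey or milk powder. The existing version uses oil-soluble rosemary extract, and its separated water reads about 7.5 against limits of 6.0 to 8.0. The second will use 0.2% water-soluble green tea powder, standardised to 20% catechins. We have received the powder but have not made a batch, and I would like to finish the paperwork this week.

Best answer: Probably not. The tea version could land a little above pH 4, far outside your limits. Rosemary extract stays in the fat, whereas the tea powder enters the water at about 9 g/L (2 g/kg divided by 0.22).

Catechins alone would suggest pH 6 to 7, but you are buying a preparation that is mostly other material. That may include acid to preserve the catechins, enough to consume your water's bicarbonate. This explanation is unconfirmed and the evidence covers only one brand, so test yours.

Look on the data sheet for acidulants, carriers and solution pH. Then put 0.91 g in 100 mL of plant water and base your draft limits on the reading. For seasonal changes, titrate an equally strong distilled-water solution to pH 4.5. Expect to finish below 4.5 only if it starts there and its base requirement exceeds your water's alkalinity, both in meq/L.

Finalise the specification after melting real product at 80 °C and measuring the drawn-off water at room temperature, alongside a batch without extract.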